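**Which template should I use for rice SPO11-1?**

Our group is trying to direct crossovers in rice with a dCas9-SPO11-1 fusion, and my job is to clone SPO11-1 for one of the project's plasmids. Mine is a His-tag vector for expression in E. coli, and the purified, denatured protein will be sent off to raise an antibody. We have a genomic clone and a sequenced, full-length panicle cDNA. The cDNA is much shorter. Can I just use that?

Yes, use the cDNA. Template choice becomes a concern when the fusion has to work in rice meiosis. There, a cDNA version can fail to restore fertility despite a correct reading frame, so you would keep the introns and confirm rescue of a spo11-1 null. The reason is unsettled and labs report mixed outcomes, so whoever builds your plant construct should run that test.

Your protein, however, will be made in E. coli and used as an antigen. The bacterium cannot splice plant introns, and a denatured antigen needs no meiotic activity.

Amplify the coding region, clone it in frame with the tag, and sequence the insert and junctions. Induce a small culture and look for a band of the predicted size, then scale up and purify on nickel resin. If the protein forms inclusion bodies, solubilize it in urea, which is fine for your purpose.

When the antibody arrives, check it against the purified antigen, then compare anther extracts from fusion-expressing and untransformed plants to see whether it detects the full-length fusion.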